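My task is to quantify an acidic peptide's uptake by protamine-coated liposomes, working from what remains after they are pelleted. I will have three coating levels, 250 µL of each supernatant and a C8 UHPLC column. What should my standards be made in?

Whatever I choose must cross the column packing as completely as my samples do. Large surfaces retain solutes by accumulated weak contacts, and other solutes can change how much. Antibody beads soak up RNA intended for vesicles, for example, but take less when carrier RNA is present.

Here, shed protamine might protect the peptide in samples while water standards lose some, making uptake look poor.

On C18, acidic peptide with little protamine can persist into the next injection despite stronger gradients, probably by sticking. For C8 that needs testing, so I will run my top standard with and without 75 µg/mL protamine, following each with protamine alone. If the addition suppresses carry-over without clouding or coelution, every standard and separated supernatant will get that same spike.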